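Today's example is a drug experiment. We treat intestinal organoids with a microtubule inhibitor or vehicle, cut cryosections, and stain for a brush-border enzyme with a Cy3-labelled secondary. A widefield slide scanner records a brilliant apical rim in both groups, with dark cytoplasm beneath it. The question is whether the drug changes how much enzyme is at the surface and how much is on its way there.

Now ask yourselves what a loss from the cytoplasm would look like. The vehicle group is already dark there, so it would look exactly like this. Meanwhile, reduced delivery can still leave a bright rim. Our detection favours the answer "no effect."

We must choose detection for the faintest compartment we care about, and that means letting an enzyme deposit many dyes per antibody. We use three layers, washing between them. First comes biotinylated secondary, at 1:250 overnight in the cold. Next comes premixed avidin and biotinylated peroxidase, each 1:100 without azide, for 25 minutes. Last comes fluorescent tyramide, at 1:50 for 20 minutes.

Those are whole-mount starting values with limited evidence behind them, so pilot on vehicle sections beside the Cy3 stain. You want cytoplasm clearly above background before development levels off. Check that the signal falls without primary and in organoids lacking the enzyme, then develop both groups identically.

Read the rim from Cy3 and the cytoplasm from tyramide. Because deposition is nonlinear, you may conclude "less," but never "half as much."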